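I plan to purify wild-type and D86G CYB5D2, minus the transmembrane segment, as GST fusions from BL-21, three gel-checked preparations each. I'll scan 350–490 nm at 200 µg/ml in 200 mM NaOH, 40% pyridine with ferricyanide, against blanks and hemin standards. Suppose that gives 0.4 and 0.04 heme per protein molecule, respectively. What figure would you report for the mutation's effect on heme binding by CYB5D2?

The ratio is 0.04 over 0.4, or one tenth. Could the GST be distorting that? It can't do much to the spectra, because alkali and pyridine unfold the protein and replace the heme's ligands, while ferricyanide puts all the heme in the ferric state. Both samples are then read as the same complex as your hemin standards.

GST could carry a little heme through purification, but both constructs have the same tag, and the mutant caps that background at about 0.04 per molecule. Subtracting it would only strengthen the effect. Nor is a shared tag on a separately folding domain likely to create a tenfold difference that depends on one residue.

As for signal, a fusion of roughly 50 kDa at 200 µg/ml is about 4 µM, giving around 1.6 and 0.16 µM heme. The mutant's peak will be small but measurable, so I would round the ratio.

I'd report that D86G reduces heme binding about tenfold, or roughly 90%, measured as co-purified heme falling from 0.4 to 0.04 per molecule.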